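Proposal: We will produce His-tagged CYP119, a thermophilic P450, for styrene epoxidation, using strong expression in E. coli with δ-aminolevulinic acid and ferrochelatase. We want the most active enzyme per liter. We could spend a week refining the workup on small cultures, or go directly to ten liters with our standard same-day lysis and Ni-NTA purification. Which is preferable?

Review: The standard route leaves cofactor loading entirely to the host. With overproduced proteins, supplying the ingredients doesn't ensure assembly, and unfinished molecules purify alongside finished ones. Ten liters could therefore give plenty of clean CYP119, much of it lacking heme and useless for epoxidation.

CYP152 P450s can remain about half empty despite supplementation, and why is unknown. Treating their lysates with hemin brings occupancy near 75% and yields around 50% more holoenzyme. Whether CYP119 responds similarly needs testing.

Take the pilot week. Incubate part of a clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, then centrifuge, purify and desalt. Purify an untreated portion too, and compare heme per enzyme and total activity. If both rise, build the overnight incubation into the ten-liter run.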